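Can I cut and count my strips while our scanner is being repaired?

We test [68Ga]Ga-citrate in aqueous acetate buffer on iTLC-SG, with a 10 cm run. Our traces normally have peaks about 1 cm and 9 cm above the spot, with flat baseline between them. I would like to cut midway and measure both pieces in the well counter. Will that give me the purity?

Yes. Cut 5 cm above the spot, count both pieces in the same geometry within the counter's linear range, and correct for background and decay. Purity is 100 × top / (top + bottom).

The top piece could conceal free gallium if you ran this buffer on Whatman paper, where some can reach the product position. Your strips are iTLC-SG, which holds it near the origin, so your plan is sound. Not every lab gets identical migration, so cut and count an eluate strip too, checking that its top reads background.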